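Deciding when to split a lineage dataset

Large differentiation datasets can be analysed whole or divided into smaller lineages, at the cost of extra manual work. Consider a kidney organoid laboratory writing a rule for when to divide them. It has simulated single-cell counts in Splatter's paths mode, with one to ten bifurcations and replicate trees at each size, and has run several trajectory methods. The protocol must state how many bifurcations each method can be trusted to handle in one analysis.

Most analysts would first plot accuracy against tree size and set the limit where the curve becomes unacceptable. That point, however, may mark the limit of the simulator. Splatter applies expression changes between waypoints without requiring branches to diverge from earlier ones. Larger trees therefore acquire more short-circuits, where segments distant in the lineage are close in expression. Because methods suffer unequally, both the limits and the ranking can mislead.

A defensible rule begins with an audit of the trees. Display each embedding with its true branch labels, construct a nearest-neighbour graph, and calculate

S = (edges between branches sharing no branchpoint)/(all edges).

S is a plausible measure with no validated threshold, and should be checked against visible folding. Obtain it for normalized expression as well as every embedding. Overlap common to all indicates a simulation fault, whereas overlap unique to one indicates a projection fault. Let the number of dimensions grow with branching, and confirm that conclusions withstand changes to it.

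The decisive step is selecting which trees may inform the rule. Plot S against bifurcation number, then examine accuracy against S among replicates of each size. Admit the sizes at which short-circuits are uncommon and tabulate the rest separately. Repeat the audit with a simulator of different construction, such as PROSSTT, keeping the number of cells on each branch fixed.

For admitted trees, assess branch assignment by normalized mutual information. Assess pseudotime on the longest true trajectory by gamma = (C − D)/(C + D), with C concordant and D discordant cell pairs.

Set each method's limit where accuracy becomes inadequate on well-separated trees from both sources. If clean trees run out before accuracy falls, record larger sizes as untested. If accuracy falls while the branches remain distinct, short-circuits do not explain it, and there is good reason to divide the dataset.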